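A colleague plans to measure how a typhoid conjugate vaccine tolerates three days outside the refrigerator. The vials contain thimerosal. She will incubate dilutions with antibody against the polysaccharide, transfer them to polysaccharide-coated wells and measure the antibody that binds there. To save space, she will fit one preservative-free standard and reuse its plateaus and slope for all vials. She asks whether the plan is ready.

I would hold off on sharing those parameters. Thimerosal reduces maximum signal and changes slope in competitive assays of poliovirus-like particles, and similar behavior here could exaggerate potency. She should compare antigen-free placebo and unstressed vaccine, each with and without thimerosal. An unaffected placebo together with coinciding vaccine curves would change my mind, and her plan could stand.

Reduced placebo signal would show interference. She should then try an identically formulated refrigerated reference, which conceals its own prior damage, and accept it only with 80–120% recovery and relative standard deviation within 20%.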